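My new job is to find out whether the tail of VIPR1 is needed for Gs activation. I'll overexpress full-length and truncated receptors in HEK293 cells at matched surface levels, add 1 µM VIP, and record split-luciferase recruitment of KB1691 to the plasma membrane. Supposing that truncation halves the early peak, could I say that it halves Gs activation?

That sentence would rest entirely on one reporter belonging to one thing. Such ownership is only ever tested against some of the candidates, and when an overlooked one shares the label, its behaviour gets booked to the supposed owner. I think of CD45, used to discard white cells from blood samples. Some circulating tumour cells carry it too, probably picked up from leukocyte vesicles, and are thrown out as white cells.

Here the label is KB1691 recruitment and the supposed owner is Gs. But VIPR1 also activates Gq/11 at the plasma membrane, producing a quick, short-lived signal just where I'd take my peak. A truncation that weakened only Gq/11 coupling could pass for a Gs defect. I could claim only that recruitment fell.

Since KB1691 and Nb37 both respond to Gq/11 activation, I need to silence that branch before comparing receptors. For each construct, I'll give half the cells 1 µM YM-254890 and half matched DMSO, wait 30 minutes at 37°C, and read with the inhibitor still present. I'll credit the tail with a role in Gs activation only if the baseline-normalised, vehicle-subtracted responses still differ under inhibition.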